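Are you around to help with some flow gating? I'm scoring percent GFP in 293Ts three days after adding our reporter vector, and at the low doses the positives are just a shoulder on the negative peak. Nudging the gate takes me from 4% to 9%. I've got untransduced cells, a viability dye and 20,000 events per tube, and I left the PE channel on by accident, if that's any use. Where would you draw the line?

I'd draw it diagonally on GFP versus PE. Autofluorescence rises in both channels together, so dim positives separate toward the GFP side.

1. Gate live singlets and plot GFP against PE on biexponential axes, without compensating between them.
2. Draw a polygon alongside the untransduced diagonal, leaving about 0.1% of that control positive.
3. Apply it unchanged to every tube and subtract that background.
4. Check that doubling a low dose roughly doubles the percentage.

Your 20,000 events are enough. If the shoulder still merges, report those percentages as lower bounds. For a titer, use doses with clearer separation, ideally around 5 to 20% positive. Next time, reading on day five may brighten the dim cells.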